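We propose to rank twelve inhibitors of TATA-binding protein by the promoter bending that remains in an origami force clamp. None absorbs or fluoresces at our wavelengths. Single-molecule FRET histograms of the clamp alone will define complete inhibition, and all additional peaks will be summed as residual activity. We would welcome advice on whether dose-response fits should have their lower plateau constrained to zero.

Optical interference is the standard objection to a fluorescence screen, but these compounds are silent at your wavelengths. My concern is that zero is defined by leaving out an ingredient that every test sample contains. Whatever that ingredient produces jointly with the scaffold is missing from the baseline, and so passes for activity.

This protein and origami together give density at E = 0.4–0.5 that linear DNA does not. Its cause is unknown, so you cannot assume that an inhibitor removes it. If it made up a tenth of events, a compound that abolished bending would seem to leave 10% bent. A free plateau would then suggest partial inhibition, while a plateau forced to zero would distort the potency.

Please assign that density before fitting any curves. Measure the identical labelled promoter without origami, with and without protein, under matched conditions. Compare clamps at several forces, including one with a severed spring, and with another promoter and a partner protein. If the middle population is confined to origami and steady throughout, fit it as a nuisance Gaussian, fixing its area from normalised histograms with well-separated outer peaks. Confirm that this area also fits across inhibitor doses. Use bent area divided by bent plus unbent area as the response, and constrain the plateau only if those values approach zero.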